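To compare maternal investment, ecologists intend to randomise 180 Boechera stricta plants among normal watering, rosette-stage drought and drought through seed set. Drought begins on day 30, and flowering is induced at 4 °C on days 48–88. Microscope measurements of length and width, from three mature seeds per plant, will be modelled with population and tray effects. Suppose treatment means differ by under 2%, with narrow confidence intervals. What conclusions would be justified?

Let's draw the timeline first. Drought starts on day 30, cold runs from day 48 to day 88, and seeds develop afterwards. Pots dry slowly at 4 °C, so could our treatments have been too similar to matter? The contrast probably weakens in the cold, but both drought groups have already had 18 warm days of treatment, and the prolonged group stays dry through flowering and seed filling. The cold is therefore unlikely to explain the null result. We simply read the rosette treatment as a test of whether early stress carries over.

Now we look at sampling. Three seeds describe one mother roughly, but we have about 60 mothers per treatment. With the plant as our unit, that sampling noise is already included in the narrow intervals. We could be misled if drought stopped many plants from reproducing, specifically those that would have made small seeds. Nothing here suggests such losses, and reporting how many plants set seed will address it.

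Finally, we ask what length and width capture. A 2% change in both gives roughly 4% in area, or 6% in volume if thickness follows. A substantial change in provisioning would therefore have to occur in thickness, density or composition. That is possible in a flattened seed, so our dimensions are a reasonable measure of size but only a proxy for reserves.

We can conclude that neither drought regime, as imposed, appreciably changed mature seed length or width among plants that reproduced, with the confidence limits setting the largest plausible effect. That is informative evidence that seed size is stable. It fits conserved investment per seed, while leaving total maternal investment open, because a plant can hold seed size steady and make fewer seeds. To extend the claim that far, we would count seeds per plant and weigh batches.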